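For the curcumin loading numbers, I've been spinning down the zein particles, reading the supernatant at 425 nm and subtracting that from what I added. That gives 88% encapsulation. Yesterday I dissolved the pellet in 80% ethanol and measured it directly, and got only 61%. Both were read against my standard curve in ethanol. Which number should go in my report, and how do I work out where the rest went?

Report the 61%, labelled as encapsulation efficiency by direct extraction, once you have confirmed it on three preparations. The indirect method counts anything you fail to detect as encapsulated, so 88% is probably an overestimate.

The likeliest cause of the 27 point gap is reading an aqueous supernatant against ethanol standards. Curcumin absorbs more weakly at 425 nm in water, so you undercount the free fraction. Dilute the supernatant to 80% ethanol and read everything against standards in that solvent, using matching blanks from empty particles. This also dissolves any unpelleted particles, which would otherwise scatter light.

Next comes curcumin stuck to the vial, stir bar and tubes, or discarded in washes. Degradation is also plausible if your aqueous phase is neutral or alkaline, so work in dim light, read promptly and keep it mildly acidic if the formulation allows. Finally, incomplete extraction could make the 61% low. Extract any residue again, and spike dissolved blank particles with a known amount of curcumin to check that you recover about 95 to 105%.

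To find the missing material, do a mass balance on one fresh batch. Assay your starting stock and an aliquot of the whole suspension, then the supernatant, washes, pellet and an ethanol rinse of the equipment, all in 80% ethanol with volumes recorded. If the supernatant rises towards 39%, the solvent mismatch was responsible. A yellow rinse shows surface losses, while a total below about 90% despite good spike recovery suggests degradation. HPLC can help settle that.

Bear in mind that free curcumin crystals pellet with zein and can inflate even the direct figure. Look for them under a microscope and, if present, remove them with a brief spin at about 1,000 × g before collecting the particles. If the report is due first, give 61% as preliminary and mention the discrepancy. Include loading per mass of dried particles too, if you can.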